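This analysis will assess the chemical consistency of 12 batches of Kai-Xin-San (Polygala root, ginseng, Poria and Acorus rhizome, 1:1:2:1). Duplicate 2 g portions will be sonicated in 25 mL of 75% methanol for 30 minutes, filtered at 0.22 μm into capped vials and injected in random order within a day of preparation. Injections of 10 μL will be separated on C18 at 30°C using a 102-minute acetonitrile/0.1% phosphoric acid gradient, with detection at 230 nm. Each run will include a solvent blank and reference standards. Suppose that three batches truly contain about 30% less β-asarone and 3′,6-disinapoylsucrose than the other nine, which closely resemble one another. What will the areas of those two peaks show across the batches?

Each peak is being compared with the same compound's peak in other batches, so absorptivity at 230 nm and injection volume cancel. What matters is whether anything besides content differs systematically between the three low batches and the other nine.

One difference is the time spent waiting for injection. β-Asarone is somewhat volatile and can isomerise in light, while disinapoylsucrose can hydrolyse or photoisomerise. Reference standards would not necessarily correct for this, since they lack the herbal matrix and may be of a different age. However, dilute asarone has little tendency to leave 75% methanol in a capped vial, both compounds should remain dissolved, and ester cleavage is slow without alkali or heat. Away from strong light, changes within a day are likely to be a few percent at most, as a rough estimate. Creating or erasing the difference would require losses approaching 30% that fell selectively on one group, and random injection order makes that less likely still. The 24 extracts need over 40 hours of gradient time, so meeting the one-day limit simply means preparing them in stages.

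Extraction recovery is also assumed to cancel. Thirty minutes of sonication may leave some analyte in the powder, but the batches share the same formula, mass and solvent volume, and neither compound should be near saturation. Approximately the same fraction should therefore be recovered from each.

A co-eluting constituent would not cancel, because it would add area to both groups and compress the difference. Even a background equal to a tenth of the normal peak would only turn a 30% deficit into about 27%, and a long gradient should resolve these prominent constituents reasonably well.

Both peaks should therefore be about 30% smaller in the three affected batches, at roughly 0.7 times the mean of the other nine. Those nine should cluster closely, with duplicate scatter well below the gap between the groups.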